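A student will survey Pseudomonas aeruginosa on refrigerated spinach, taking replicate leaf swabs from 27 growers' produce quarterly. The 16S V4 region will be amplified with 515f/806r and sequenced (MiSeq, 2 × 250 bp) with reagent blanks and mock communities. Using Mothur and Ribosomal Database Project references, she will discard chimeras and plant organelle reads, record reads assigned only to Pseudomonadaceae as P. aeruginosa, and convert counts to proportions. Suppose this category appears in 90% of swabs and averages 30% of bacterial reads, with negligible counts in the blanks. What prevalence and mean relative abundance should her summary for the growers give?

I first wonder whether the signal could be reagent contamination, since pseudomonads often turn up that way. With negligible counts in the blanks and 30% of reads in the samples, that is very unlikely to explain it.

The naming step troubles me much more. Treating Pseudomonadaceae as P. aeruginosa can be a workable shortcut in material such as cystic fibrosis sputum, where culture shows that this species usually dominates the family. It relies on other family members being scarce. Refrigerated spinach is the opposite case: leaves commonly carry the P. fluorescens, P. putida and P. syringae groups, and chilling favours cold-tolerant pseudomonads, while P. aeruginosa essentially does not grow at 4°C. Nearly all these reads would have to be P. aeruginosa for the label to hold, and I expect few or none to be.

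Can the sequencing rescue it? A family-level assignment makes no species claim, and roughly 250 bases of V4 cannot reliably establish one. Correctly recovering P. aeruginosa from a mock says nothing about the identity of leaf reads. I would also check whether reads classified to the genus Pseudomonas were left out of this category.

Her summary should give no prevalence or abundance for P. aeruginosa from these data. I would write that Pseudomonadaceae not identified further occurred in 90% of swabs and averaged 30% of bacterial reads, probably representing ordinary leaf and spoilage organisms. Measuring P. aeruginosa requires validated species-specific qPCR, such as for ecfX, or cetrimide culture with growth at 42°C and confirmed identification.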